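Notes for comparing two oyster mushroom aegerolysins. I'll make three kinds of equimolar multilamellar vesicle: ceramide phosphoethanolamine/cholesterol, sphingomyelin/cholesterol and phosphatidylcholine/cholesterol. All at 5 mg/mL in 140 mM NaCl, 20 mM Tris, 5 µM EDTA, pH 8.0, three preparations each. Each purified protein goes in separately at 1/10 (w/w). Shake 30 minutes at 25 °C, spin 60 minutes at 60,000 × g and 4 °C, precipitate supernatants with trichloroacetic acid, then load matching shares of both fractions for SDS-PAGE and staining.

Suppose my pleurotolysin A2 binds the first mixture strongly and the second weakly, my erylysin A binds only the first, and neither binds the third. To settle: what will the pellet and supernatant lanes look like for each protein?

Each protein should run at roughly 15 kDa and divide as follows.

| Lipid paired with cholesterol | Pleurotolysin A2 | Erylysin A |
|---|---|---|
| Ceramide phosphoethanolamine | Strong pellet band, faint or empty supernatant | Clear pellet band, correspondingly depleted supernatant |
| Sphingomyelin | Faint pellet band, strong supernatant band | Essentially all in supernatant |
| Phosphatidylcholine | Essentially all in supernatant | Essentially all in supernatant |

An hour at 60,000 × g pellets multilamellar vesicles with their bound protein. Free proteins this small stay in solution and are recovered by trichloroacetic acid. Because I load matching shares, each pair of lanes shows the approximate bound and free fractions.

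Could free protein trapped in the wet pellet pass for weak sphingomyelin binding? At 5 mg/mL lipid, the pellet should hold at most roughly a few percent of the liquid. That would leave only a trace, shared by the phosphatidylcholine pellets, and weak binding will show above it. The sphingomyelin/cholesterol pellet is therefore the lane that distinguishes the two proteins.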